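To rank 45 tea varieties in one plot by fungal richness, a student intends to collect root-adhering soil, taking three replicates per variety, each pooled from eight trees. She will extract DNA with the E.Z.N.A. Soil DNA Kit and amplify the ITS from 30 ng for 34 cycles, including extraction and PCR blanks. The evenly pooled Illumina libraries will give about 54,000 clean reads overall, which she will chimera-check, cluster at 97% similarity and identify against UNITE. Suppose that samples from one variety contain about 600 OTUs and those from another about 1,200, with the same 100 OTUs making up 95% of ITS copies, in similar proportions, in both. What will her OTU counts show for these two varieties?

Her counts will be nearly the same for both varieties, at very roughly 100 OTUs per sample or fewer, and will miss the twofold difference in richness.

The limit is sequencing depth. Forty-five varieties with three replicates make 135 libraries, so 54,000 reads provide only about 400 per sample. About 380 of those will come from the 100 common OTUs that both varieties share, leaving about 20 to sample everything else.

The real difference lies entirely in that rare fraction, which holds 500 OTUs in one variety and 1,100 in the other. Twenty reads can reveal at most 20 OTUs, and with pools this large nearly every read will be a new one in either case. Any gap between the counts will mostly be sampling noise. Combining replicates raises the rare reads to only about 60, and neither rarefaction nor richness estimators can reliably recover what was missed.

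To rank the varieties, she needs tens of thousands of reads per sample, or several million overall, and should check that the accumulation curves are levelling off.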